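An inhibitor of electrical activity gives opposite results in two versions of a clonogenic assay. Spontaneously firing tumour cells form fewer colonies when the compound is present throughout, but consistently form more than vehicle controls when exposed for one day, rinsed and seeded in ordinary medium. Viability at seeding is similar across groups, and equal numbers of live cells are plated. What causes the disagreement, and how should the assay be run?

The likeliest explanation is rebound. Cells silenced for a day can compensate by becoming more excitable, so after rinsing they fire more than controls just as colonies are founded. Washout would then act as stimulation, and both results would mean that activity promotes colony formation. This homeostatic plasticity is well established in neurons but less certain in tumour cells.

Check by recording or calcium imaging before treatment, in drug, and about 1, 6, 24 and 72 hours after washout, and blot for the activity marker phospho-CREB in parallel. Then pretreat with vehicle or inhibitor and seed each into both vehicle and inhibitor, keeping drug in the rinses for the continuous arm. Rebound predicts an overshoot in firing and phospho-CREB, and a colony advantage that disappears under continued block. It may also fade if you delay seeding until firing normalises, but its duration is unknown, so don't assume a recovery period removes it.

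Without an overshoot, consider a reversible cell cycle pause that improves plating efficiency, or enrichment for clonogenic cells. EdU labelling and total cell yield at seeding help separate these, since equal viability can hide earlier losses. Continuous exposure could also be toxic off target, so confirm with an unrelated inhibitor or inducible Kir2.1, and include a non-excitable line, which should not respond.

For the routine assay, let cells attach, add the lowest concentration that silences them, and replace it every two to three days without drug-free gaps. Confirm they are still silent at the end, and report washout as a separate experiment.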